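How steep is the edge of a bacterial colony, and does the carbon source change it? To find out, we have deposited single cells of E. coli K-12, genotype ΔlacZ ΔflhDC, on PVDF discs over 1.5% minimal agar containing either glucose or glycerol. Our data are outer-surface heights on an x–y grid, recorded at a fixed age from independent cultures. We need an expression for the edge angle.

A height map records where growth has added cells and where movement has carried them. Division and crowding on a uniform disc push outward about equally in all directions. Flagellar movement, which persists on a filter above 1.5% agar, adds irregular spreading, and a motile parent would need fliC deleted to prevent it. This strain, however, lacks flhDC, the master regulator required to express the flagellar genes. It already makes no flagella, so another deletion would add nothing and the ordinary axisymmetric treatment applies.

With the center at (x₀, y₀), height depends on position through

r = √[(x − x₀)² + (y − y₀)²].

Points with equal r are thus repeated readings of one height. After the routine check for merged or damaged colonies, bin the points by r and average them to obtain z(r). Moving outward by dr lowers the surface by −dz, so its inclination is

α = arctan(−dz/dr).

Fit the slope over a consistently defined band just inside the rim, average the angles within each culture, and compare the two carbon sources.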